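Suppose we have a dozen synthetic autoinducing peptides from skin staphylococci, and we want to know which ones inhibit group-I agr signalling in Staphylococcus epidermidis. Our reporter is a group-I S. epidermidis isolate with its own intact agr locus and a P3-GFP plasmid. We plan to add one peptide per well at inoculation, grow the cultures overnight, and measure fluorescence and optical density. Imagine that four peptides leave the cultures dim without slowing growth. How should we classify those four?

Compare each well's fluorescence per unit of optical density with that of the solvent control, and call a reproducible drop inhibition. Subtract the medium blank first, and include a known inhibitor to show what a suppressed culture looks like.

You may remember that adding peptides one at a time can mislead. That happens when staphylococcal group-I AgrC and AgrA are moved into Bacillus subtilis cells that make no autoinducing peptide. There, some native inhibitors switch the reporter on, while others look inactive because they have nothing to block. Those cells need a competition test against the cognate peptide, followed by confirmation in the native species.

Now look at our strain. It is S. epidermidis itself, and its intact locus supplies AIP-I. Every well is already a competition in the native host. Even if one of our peptides could weakly stimulate an otherwise empty receptor, its effect on these signalling cells is to turn agr down, and that is what we asked about. Run the plate as planned and report the four as inhibitors.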